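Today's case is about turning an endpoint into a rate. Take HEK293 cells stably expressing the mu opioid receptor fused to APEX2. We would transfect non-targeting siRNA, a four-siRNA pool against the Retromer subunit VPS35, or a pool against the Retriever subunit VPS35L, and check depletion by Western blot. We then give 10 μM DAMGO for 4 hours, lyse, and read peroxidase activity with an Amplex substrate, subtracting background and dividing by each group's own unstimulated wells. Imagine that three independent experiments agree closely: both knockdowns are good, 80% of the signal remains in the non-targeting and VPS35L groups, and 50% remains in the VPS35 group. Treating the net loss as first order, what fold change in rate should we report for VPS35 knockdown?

Consider what a receptor goes through during those four hours. Within minutes of meeting saturating DAMGO, it enters an endosome, then either returns to the surface for another round or goes to a lysosome, where APEX2 activity is destroyed. A small chance of destruction on each pass makes exponential loss a reasonable approximation, and less Retromer would raise that chance.

Meanwhile, the cell keeps making receptors, and the first internalised ones take time to reach lysosomes. A shared delay cancels in the rate ratio. Replacement synthesis means that you are measuring net loss, which is what you specified, while normalising to each group's unstimulated wells handles different starting amounts.

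The cell has also spent days with four siRNAs, one of which could silence something else. To change the interpretation, that accident would have to supply much of a large effect in exactly the direction expected from losing a recycling complex. Pooling dilutes each sequence's off-target effects, and the VPS35L result argues against a general response to knockdown. I consider it unlikely, although an siRNA-resistant rescue would settle the attribution. It would not alter the arithmetic.

Using k = −ln(fraction remaining)/4 hours, you get 0.056 per hour for the non-targeting and VPS35L groups and 0.173 per hour for VPS35. Report an approximately 3.1-fold increase in the apparent first-order rate of agonist-induced net loss, with apparent half-lives of about 12.4 and 4 hours. Comparing 50% lost with 20% lost would give 2.5-fold, which understates the change because the remaining pool shrinks as loss proceeds.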